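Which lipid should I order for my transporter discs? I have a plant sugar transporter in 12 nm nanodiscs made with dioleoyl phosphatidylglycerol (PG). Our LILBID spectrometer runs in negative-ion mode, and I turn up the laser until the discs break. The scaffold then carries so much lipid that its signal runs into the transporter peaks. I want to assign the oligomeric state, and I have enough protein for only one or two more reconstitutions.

Most people would first swap to dioleoyl phosphatidylcholine (PC), reasoning that PG clings through salt bridges and hydrogen bonds once the water is gone. That will probably waste a reconstitution. Dioleoyl PC, PG and phosphatidylserine all leave roughly twenty lipids on a scaffold from discs this size. The scaffold mostly touches tails, which is a plausible but untested explanation.

Order dimyristoyl PG, which should roughly halve the load. Dimyristoyl or dipalmitoyl PC will do little, because PC stays high with those chains too. If your transporter fits, an 8 nm disc should shed a few more dimyristoyl lipids.

Before spending any protein, work through these steps.

1. Make empty discs with the old and new lipids, and check that each is homogeneous by size exclusion. Poor assembly can give misleadingly low counts. Scaffold trimers or tetramers in the spectra are another warning.
2. Measure in negative-ion mode, starting with 50 mM ammonium acetate near pH 7. Raise the laser energy until scaffold monomers show resolved adducts, then leave it there. Record bare scaffold too.
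3. Convert to a mass scale and take full widths at half maximum. Calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This describes spread. The true mean is the centroid shift divided by the lipid mass, and it may differ.
4. Check N against the resolved adducts, and call a gap of one or two lipids a tie unless replicates separate the samples.
5. Reconstitute the transporter in the better lipid and confirm that it is still functional, since lipids can alter both activity and oligomeric state.

The evidence is limited to empty discs on one instrument, so your own controls matter. Specific lipid-binding sites on the transporter may also behave differently from the scaffold.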